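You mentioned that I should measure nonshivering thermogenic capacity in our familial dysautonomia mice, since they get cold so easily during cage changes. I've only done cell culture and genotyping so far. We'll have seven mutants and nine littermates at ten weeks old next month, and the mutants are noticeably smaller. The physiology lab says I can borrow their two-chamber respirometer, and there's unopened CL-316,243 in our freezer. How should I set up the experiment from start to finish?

Measure the rise in oxygen consumption after CL-316,243 in awake mice at 30 °C. It stimulates fat directly, bypassing the nerves. Avoid the usual pentobarbital, which can make normal brown fat look defective in mice with widespread sympathetic loss, probably by limiting oxygen delivery.

- Confirm your animal protocol covers this, have the physiology lab help calibrate, and practice on two spare mice.
- House both genotypes alike, and accustom them to handling and the chambers for three days.
- Run a mutant beside a littermate, matching sex and time of day and alternating chambers. Start with airflow near 400 mL/min. Allow about two weeks overall.
- Weigh each mouse and record for about 90 minutes. Inject saline to measure the handling response, then wait for a resting baseline.
- Inject CL at 1 mg/kg subcutaneously (0.1 mg/mL in sterile saline, 10 µL/g) and record for three hours. Keep transfers warm, and stop for labored breathing or collapse.
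- Afterward, weigh the interscapular brown fat. Keep some fresh and save the rest for UCP1, tyrosine hydroxylase and histology.

Subtract baseline from the average over roughly 40 to 180 minutes, checking for activity differences. Compare genotypes in mL/min with body weight as a covariate, since dividing by weight distorts results for smaller mice.

A normal response suggests the chilling comes from faulty nerve signaling or heat loss. A weak one could reflect fat that missed nerve-driven cold recruitment, if they were reared at room temperature. Before blaming the fat, digest the fresh portion with collagenase and measure its oxygen consumption before and after 1.25 µM CL. Normal respiration, depot mass and UCP1 point to a cause elsewhere, such as circulation.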